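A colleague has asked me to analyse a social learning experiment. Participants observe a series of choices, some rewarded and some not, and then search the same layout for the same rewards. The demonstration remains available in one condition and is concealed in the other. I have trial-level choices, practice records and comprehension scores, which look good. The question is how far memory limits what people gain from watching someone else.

The same average error count can come from many people forgetting a little or from a few reproducing everything they saw. Concealment can push some adults into the latter habit, and good comprehension scores won't protect me from it. Since those people retain every location, counting their errors as lost locations would inflate my answer.

So I need a strategy label for each participant. I'll tally neglected successes and repeated failures separately, then find trials where the chosen set equals the demonstrated set. Flawless demonstrations don't count, because copying those is correct. Anyone matching on half or more of the remaining trials gets labelled a copier, and I'll move that threshold to see whether it matters.

Then I'll compare how common copiers are in each condition and present the performance difference both including and excluding them. That is only a description, as concealment helps determine who gets excluded. I should also look at flawless demonstrations alone, where copiers make no errors but people forgetting successes still do. Explaining the copying would take separate location and outcome recall questions, plus asking people their aim.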